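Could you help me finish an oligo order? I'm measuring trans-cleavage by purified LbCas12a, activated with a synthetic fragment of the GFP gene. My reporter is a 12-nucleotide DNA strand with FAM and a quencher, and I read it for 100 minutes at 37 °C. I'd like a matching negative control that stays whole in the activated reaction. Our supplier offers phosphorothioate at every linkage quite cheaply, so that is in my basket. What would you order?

Order locked nucleic acid (LNA) at all twelve positions. Activated LbCas12a still cleaves fully phosphorothioate reporters, and fully 2′-O-methyl ones too, so either would brighten and exaggerate your background. Don't save money with an LNA and DNA mixture, which just gets cut more slowly or at preferred sites.

Experience differs among labs, so test your batch beside plain DNA, with and without target, for longer than 100 minutes. Accept it if target lights up the DNA while the LNA stays at baseline and shows no fragments on a denaturing gel.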